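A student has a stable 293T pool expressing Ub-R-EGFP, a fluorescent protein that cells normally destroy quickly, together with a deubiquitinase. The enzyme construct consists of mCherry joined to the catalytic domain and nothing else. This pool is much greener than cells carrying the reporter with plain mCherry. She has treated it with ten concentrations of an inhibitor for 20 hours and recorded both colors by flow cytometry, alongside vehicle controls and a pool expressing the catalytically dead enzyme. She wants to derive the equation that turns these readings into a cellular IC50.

Begin by asking what can keep the reporter alive. When a deubiquitinase is held on it by a high-affinity nanobody, the bound fusion can stabilize it almost fully without catalysis. Inhibitors then look inactive, and the tether must be weakened with an interface mutation. This student's construct contains only mCherry and the catalytic domain. There is no tether to weaken, and rescue is already strong, so the ordinary dose-response treatment applies.

1. Let the reporter be made at rate s and removed with rate constant k. Its level G follows dG/dt = s − kG, which gives G = s/k at steady state.

2. The enzyme removes the ubiquitin chains that send the reporter to the proteasome, lowering k and raising G. An inhibitor reverses this change.

3. For simple inhibition at concentration c, the fraction of enzyme still active is a = 1/(1 + c/K), where K is an apparent inhibition constant. Fluorescence therefore falls from an upper plateau, T, toward a lower plateau, B.

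4. Fluorescence need not be proportional to a, so allow an empirical midpoint and slope: G(c) = B + (T − B)/(1 + (c/IC50)^h).

5. Gate live, single, mCherry-positive cells identically in every sample. Divide each mean EGFP value by the vehicle mean, and fit T, B, h and IC50 to these ratios.

6. Check that the doses reach both plateaus and that mCherry and viability remain steady. Complete inhibition should bring EGFP close to the level in the dead-enzyme pool.

7. Repeat on separate days to estimate uncertainty, and test the compound against a second deubiquitinase to detect nonspecific reporter loss.

She can report the fitted midpoint as the cellular IC50, using her construct as it is. The value also reflects compound entry and conditions inside the cell, so it may be much higher than the IC50 for purified enzyme.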